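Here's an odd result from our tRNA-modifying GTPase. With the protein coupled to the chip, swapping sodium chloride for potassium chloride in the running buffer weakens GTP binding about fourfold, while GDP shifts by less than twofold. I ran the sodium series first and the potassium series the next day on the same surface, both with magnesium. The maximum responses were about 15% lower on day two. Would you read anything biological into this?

Possibly, but I wouldn't call it weaker GTP binding yet. If this is MnmE or a relative, potassium promotes G-domain dimerisation and strongly stimulates hydrolysis, so an effect selective for GTP is plausible. My best bet is that you're seeing turnover. With magnesium and potassium present, bound GTP can also leave by being converted to GDP, which raises the apparent KD without any loss of true affinity.

The other main candidate is overnight ageing, because salt and day changed together. Losing 15% of the sites wouldn't itself shift KD, and the smaller GDP change is somewhat reassuring, but the surviving protein or the GTP solution may have changed. I wouldn't interpret the GDP shift without repeats.

To separate these, run sodium, potassium, then sodium again in one day, ideally on a fresh surface. Use 150 mM salt and 5 mM magnesium chloride, and make fresh nucleotide dilutions in each running buffer. Include GTP, GDP and either GppNHp or GTPγS, spanning roughly 0.1 to 10 times KD. Compare each analogue with itself across salts, since its absolute affinity may differ from that of GTP.

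If the shift reverses and appears only with GTP, hydrolysis is the likely explanation. If the analogue also shifts reversibly, potassium is probably affecting binding or conformation. If the shift disappears or fails to reverse, suspect the surface or reagents. A malachite green phosphate assay in both salts will quickly confirm whether your prep is potassium stimulated.

Before making a biological claim, check it in solution by ITC with the analogue or by mant-nucleotide fluorescence, because coupling can restrict the domain movements this family relies on. If you used amine coupling, capture through a single biotin tag would also be gentler, sparing the protein both low pH and lysine modification.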